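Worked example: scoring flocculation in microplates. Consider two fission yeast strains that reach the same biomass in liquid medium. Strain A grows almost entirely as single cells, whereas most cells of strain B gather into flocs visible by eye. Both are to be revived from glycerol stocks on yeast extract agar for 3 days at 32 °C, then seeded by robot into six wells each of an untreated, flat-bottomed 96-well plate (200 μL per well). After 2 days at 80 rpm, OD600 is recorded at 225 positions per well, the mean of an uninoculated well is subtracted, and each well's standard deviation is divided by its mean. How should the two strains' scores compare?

Ordinary OD600 was developed for uniform suspensions of small cells, and it relies on any light path representing the whole culture. Flocculating yeast lacks that property, but your score measures precisely that departure. Visible flocs are large enough to make some scan positions dark while leaving others nearly clear.

The main question is whether unevenness could arise without clumping and reverse the ranking. At 80 rpm such small wells mix poorly, so strain A will largely settle. On a flat bottom, however, single cells form a fairly continuous lawn, and each reading averages over very many of them. Meniscus effects and some central pooling will add background variation, but they would have to rival the contrast between dense flocs and cleared medium. That is unlikely when most of B's cells are clumped and both strains share the same geometry and shaking. Cells within flocs also shade one another, which can lower B's mean OD at equal biomass, but that tends to raise its score further.

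Strain B should therefore score clearly higher, with A giving a low but nonzero value. The score ranks their flocculation, although it is not numerically the fraction of cells in flocs.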